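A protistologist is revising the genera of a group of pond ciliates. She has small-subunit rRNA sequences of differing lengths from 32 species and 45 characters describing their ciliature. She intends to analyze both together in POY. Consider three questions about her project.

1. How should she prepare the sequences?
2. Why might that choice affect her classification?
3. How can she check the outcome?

1. She should fix the positions that secondary structure aligns confidently, loading them as prealigned. Only ambiguous regions should remain unaligned, with non-homologous helices in separate fragments.

2. If everything is unaligned, POY can shift nucleotides to fit the ciliature tree, even under equal costs. Molecular evidence against a traditional genus may then disappear.

3. She should compare molecular and combined trees, with and without fixed positions, watching for strong clades that vanish as alignments change. Evidence for fixing positions is limited, and stability does not establish accuracy.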